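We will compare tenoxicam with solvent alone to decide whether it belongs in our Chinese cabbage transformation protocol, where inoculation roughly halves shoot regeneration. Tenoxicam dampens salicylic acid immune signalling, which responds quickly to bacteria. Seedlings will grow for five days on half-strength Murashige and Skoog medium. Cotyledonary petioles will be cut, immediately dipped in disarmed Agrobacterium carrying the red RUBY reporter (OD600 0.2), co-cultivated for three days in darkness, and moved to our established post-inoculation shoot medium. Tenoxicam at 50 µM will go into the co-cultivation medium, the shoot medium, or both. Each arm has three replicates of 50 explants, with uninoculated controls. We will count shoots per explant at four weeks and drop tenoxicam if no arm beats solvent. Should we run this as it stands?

The decision rule is valid only if at least one arm gives tenoxicam a fair chance to prevent the loss of regeneration. That depends on where the drug is when the immune signal starts.

The seedlings grow for five days without it. Their petioles are then cut and immediately dipped, so the cells that must later regenerate meet both wounding and bacteria while containing no drug. The earliest exposure comes on the co-cultivation plate, where tenoxicam must still diffuse from the agar, enter the tissue and accumulate enough to act. Bacterial recognition begins within minutes, and downstream signalling can develop over hours. A cut surface should help uptake, but nothing stated shows that inhibition would arrive in time.

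A late start might be harmless if the damage requires sustained signalling throughout the three days of co-cultivation. However, if the early response commits cells to defence or death, later inhibition may not restore them. The co-cultivation, shoot-medium and combined arms all share this gap, so all three could fail even though the compound would work in tissue already containing it. The rule would then discard a useful additive.

Other risks are better covered. Toxicity at 50 µM, or a direct effect on regeneration, would appear in the uninoculated controls, and solvent effects are handled by the comparator. Three replicates of 50 explants should have a reasonable chance of revealing substantial recovery from a twofold loss, although a small gain could be missed. Extra shoots could be untransformed, particularly if the drug hindered the bacteria, but RUBY makes that visible on the same plates.

The timing gap therefore remains, and it can be closed without altering the cutting and dipping. Supplying the drug in the seedling medium gives it days to reach the petioles, whereas soaking cut explants would introduce a delay that could itself change regeneration.

The experiment should not run as it stands. Add an arm with 50 µM tenoxicam in the seedling medium and continued through co-cultivation, with matching solvent and uninoculated controls, and record red shoots alongside total shoots. Drop tenoxicam only if this pretreated arm also fails to beat solvent.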